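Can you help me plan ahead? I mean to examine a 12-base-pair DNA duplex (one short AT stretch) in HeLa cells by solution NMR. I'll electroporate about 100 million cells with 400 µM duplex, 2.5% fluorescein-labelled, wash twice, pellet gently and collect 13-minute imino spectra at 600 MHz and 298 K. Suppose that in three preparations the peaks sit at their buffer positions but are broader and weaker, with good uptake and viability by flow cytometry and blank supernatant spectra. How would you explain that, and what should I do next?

Unchanged imino positions would mean that the duplex keeps essentially the same base pairing and conformation inside cells. Broader, weaker peaks are expected from slower tumbling, transient contacts, magnetic inhomogeneity in the pellet and a modest intracellular concentration. Your uptake, viability and supernatant results place the signal inside intact cells.

DNA held in large complexes would be invisible, so could you be seeing only a small, unrepresentative fraction? That would require a much larger hidden pool. Electroporation at 400 µM should deliver roughly tens of micromolar, and seeing iminos in 13 minutes already takes something of that order. Some DNA may be bound, but there is little room for the visible population to be a trace, and binding elsewhere would not alter what its shifts tell you.

I would conclude that the observed duplex retains its buffer structure in HeLa cells. Next, compare successive spectra to follow its stability, checking the AT and terminal iminos for selective loss. Then record it in lysate and in a crowded buffer to separate the contributions to broadening.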